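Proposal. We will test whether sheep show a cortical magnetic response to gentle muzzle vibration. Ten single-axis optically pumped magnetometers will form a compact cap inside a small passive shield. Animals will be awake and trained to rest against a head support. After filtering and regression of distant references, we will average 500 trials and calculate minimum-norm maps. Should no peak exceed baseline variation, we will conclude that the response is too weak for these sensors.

Review. Suppression by anaesthetic, the usual concern with a negative animal recording, doesn't arise in awake sheep.

My reservation is that a detection limit will be inferred from lightly cleaned data. Such a limit may belong to the analysis. Even an operation that weakens the signal can bring it into view, if it weakens the competing fluctuations more.

Here the competition is likely to be ambient field that survives regression and is almost uniform over the cap. A blank map could lead you to abandon a measurable response. In human median nerve recordings with similar arrays, first-order homogeneous field correction cuts sensor amplitudes by about half, yet can improve signal-to-noise ratio (SNR) and localisation. I can only suspect the same in sheep, whose brains lie further beneath the scalp and may produce a more uniform field across the sensors.

Please include the correction provisionally, and don't judge it by amplitude lost. Apply it after bad-channel removal and regression, project the lead field identically, and use rank seven if all ten channels remain. Calculate the fraction of the target's lead-field norm that survives, and compare it with the fraction of baseline noise that survives. Correction should help if the first is larger. Then analyse identical trials both ways, and retain it if SNR improves across animals with a plausible somatosensory maximum. Interpret an absent peak only after that comparison.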